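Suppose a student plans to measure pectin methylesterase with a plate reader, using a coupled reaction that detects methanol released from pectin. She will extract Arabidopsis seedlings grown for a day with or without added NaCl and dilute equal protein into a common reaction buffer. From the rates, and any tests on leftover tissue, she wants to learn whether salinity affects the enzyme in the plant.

**1. Would equal rates show that salt has no effect?**

No. They would show equal extractable activity in that buffer. In gel assays, treated and untreated seedlings give similar activity, yet adding sodium salt to the gel raises the reading strongly. Treated seedlings' soluble pectin also gives stronger de-esterification signals. One possibility is that extraction removes salt that was stimulating existing enzyme.

**2. What should she add to the plate?**

She should assay one untreated extract with water or 100 mM added NaCl, matching buffer volumes and including boiled extract and methanol standards in both conditions. Easier diffusion may contribute to the gel effect, so she must check the response in her own liquid assay.

**3. What should she do with the leftover tissue?**

She should boil each group's alcohol-insoluble residue in water and dot-blot 5 µg of released sugar beside alkali-de-esterified controls. Probing with 2F4 in calcium-containing buffer, backed by LM18 or JIM5, reveals de-esterification signals in that fraction. Whatever the rates show, she should run these blots before concluding.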